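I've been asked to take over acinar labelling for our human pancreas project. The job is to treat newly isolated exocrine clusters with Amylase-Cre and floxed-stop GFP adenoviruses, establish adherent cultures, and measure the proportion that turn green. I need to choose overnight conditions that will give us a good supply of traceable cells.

My habit would be to transduce at 37°C, but here that yields fewer labelled cells after warm plating than a night at 4°C. Whether cold slows promoter silencing or gets more virus into cells is unresolved, and I don't need the answer to proceed. I do need to rewarm, or there will be scarcely any GFP. I'll use a multiplicity of infection of 100 for each virus, refrigerate overnight, wash and plate directly. With a reporter-only well to reveal leak, I'll score after five days at 37°C.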